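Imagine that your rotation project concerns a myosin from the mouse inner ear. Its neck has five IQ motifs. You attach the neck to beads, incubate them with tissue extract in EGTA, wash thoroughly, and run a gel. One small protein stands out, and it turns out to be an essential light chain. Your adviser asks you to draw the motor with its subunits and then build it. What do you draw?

Before you draw five identical chains, think about what washing does. It rewards whatever lets go slowly. Neighboring motifs can prefer different partners, and calmodulin could fill most of this neck during calcium-free movement yet leave no band at all.

How would you catch it? First, run the beads in 1 mM calcium as well as 1 mM EGTA, each beside a bait without IQ motifs. Then, band or no band, express the motor with both chains and purify it with calmodulin around.

Now comes the experiment that matters most. Watch actin glide in EGTA as you raise calmodulin from zero to about ten micromolar. Titrate the essential chain too, and then combine them. If calmodulin speeds things up, sites were probably empty. If the essential chain drags that speed down, it is probably invading those sites. In that case, coexpression supplies enough of it, and your buffer needs saturating calmodulin.

Keep your drawing in pencil, though. You still have to map the sites, count the chains, and check IQ-dependent recruitment in cells.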